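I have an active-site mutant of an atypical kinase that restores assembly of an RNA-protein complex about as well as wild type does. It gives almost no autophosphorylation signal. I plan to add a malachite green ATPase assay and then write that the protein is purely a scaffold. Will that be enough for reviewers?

No. Malachite green assays of steady-state activity can miss a mutant that splits one ATP and keeps the products, and that single event might drive assembly. Incubate the mutant-containing complex with alpha-labelled ATP under single-turnover conditions, denature it to free bound nucleotide, and measure ADP by thin-layer chromatography against a control lacking the kinase. Also try assembly with non-hydrolysable AMP-PNP. Success suggests binding suffices, while failure is inconclusive. For now, write that repeated turnover appears unnecessary, and leave both binding and one cleavage open.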